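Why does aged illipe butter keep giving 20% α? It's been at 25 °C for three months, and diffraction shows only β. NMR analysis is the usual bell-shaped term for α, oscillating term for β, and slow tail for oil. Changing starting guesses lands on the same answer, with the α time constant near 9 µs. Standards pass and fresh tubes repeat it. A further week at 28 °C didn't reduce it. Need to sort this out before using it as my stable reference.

The 20% is almost certainly a fitting artefact, and your butter is probably a good β reference already. Illipe α would not survive months at 25 °C, and diffraction agrees.

A single oscillating term only approximates the β decay, so the bell-shaped term picks up the remainder and gets labelled α. Your 9 µs is a warning sign, as α should be nearer 11 to 13 µs. The error is repeatable, and the standards don't test line shape.

The quickest check is to run another fat confirmed as β, such as well-tempered cocoa butter, with identical settings. Similar "α" there points to the model. Also refit with the first few microseconds dropped. A large shift suggests dead time or ringing contributes, though a steady answer doesn't clear the model.

Next, record 100 µs of free induction decay followed by a CPMG echo train covering the oil decay. Use 64 or more scans, lengthening the recycle delay from 10 s until the solid signal stops growing. Fit only non-negative amplitudes of these:

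- α: exp[−½(t/T)²], with 20 linearly spaced T values from 11 to 13 µs.
- β/β′: exp[−½(Bt)²]·sin(At)/(At), with 40 linearly spaced A values from 0.145 to 0.190 rad/µs. Optimise B on your aged butter, around 0.060 to 0.067 µs⁻¹, then fix it.
- Exponentials: 100 log-spaced time constants each for further β/β′ (17 to 45 µs), semisolid (50 µs to 2 ms) and liquid (2 ms to 1.2 s).

Sum each class and divide by the total. This is semi-quantitative, cannot separate β from β′ and can leave a few percent false α. The ranges are for cocoa butter, so validate on independently aged illipe confirmed by diffraction.

Alternatively, fit fixed templates with the oil tail subtracted: your aged butter for β, and a separate portion melted at 80 °C, quenched to 0 °C and measured immediately for α. Match temperatures as closely as possible, and add a β′ template for partly transformed samples. Your reference then gives zero α by construction, so validate this independently too.

Don't simply subtract 20%, because the false contribution varies with the amount of β.

If doubt remains, run DSC from about 15 °C at 5 °C/min without melting first. Expect one main β melt in the mid to upper 30s. Then keep several sealed reference tubes at a steady 20 to 25 °C, and never melt them.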